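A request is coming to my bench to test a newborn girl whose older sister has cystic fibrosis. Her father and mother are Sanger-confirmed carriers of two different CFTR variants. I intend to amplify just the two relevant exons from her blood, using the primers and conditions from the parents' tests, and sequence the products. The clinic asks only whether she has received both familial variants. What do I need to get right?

Above all, I need to read both known positions directly in the baby's chromatograms, since those two genotypes are the whole answer. I'll sequence in both directions and include each parent's DNA and a no-template control, as usual.

Is it risky to restrict myself to the parents' variants? It would be if I were hunting for a gene in sibling exomes and insisting on a call from each parent. There, an allele left off a parent's list takes the real gene out of consideration, so the children's shared variants have to be selected before origin is assigned. But these parents' alleles are already confirmed, and these exact assays are known to detect them. There is no automated list standing between me and the result, and no candidate gene to lose.

I therefore have no reason to widen the test or reanalyze the family. I'll run the two amplicons and report whether she has both variants, one or neither.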